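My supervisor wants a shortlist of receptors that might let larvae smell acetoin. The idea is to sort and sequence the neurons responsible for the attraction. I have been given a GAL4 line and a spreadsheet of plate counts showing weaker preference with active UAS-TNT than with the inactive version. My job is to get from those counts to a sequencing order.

Test active TNT without the driver before ordering anything. That stock can apparently reduce attraction unaided, even after backcrossing, and the inactive version would never reveal it. I could end up sequencing the wrong cells. Whether this happens with acetoin needs checking, so I will run a dilution series and fix a dose where driverless active larvae are as strongly attracted as the inactive controls. A wild-type plateau is no guarantee. I will sort these neurons only if, at that dose, silenced larvae score significantly below both driverless active larvae and those with driver plus inactive TNT.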